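Can a real mutant fail a test for mutants? Fly geneticists remove a transposon and look for a deletion by PCR nearby. Occasionally a line looks normal yet lacks detectable protein, possibly owing to a tiny regulatory change farther away. Antibody staining can catch it. A screen modelled on the obvious cases overlooks the subtle ones.

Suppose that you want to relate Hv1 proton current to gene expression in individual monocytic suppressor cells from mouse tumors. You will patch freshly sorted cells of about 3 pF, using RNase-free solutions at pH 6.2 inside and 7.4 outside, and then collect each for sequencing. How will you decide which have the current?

Labels are being assigned to very small specimens, and a test that needs a pronounced signal will mislabel weak positives.

| Flies | Suppressor cells |
|---|---|
| Deletion visible by PCR | Large current with near-Nernstian tail reversal |
| Subtle mutant | Real current, often under 100 pA |
| Mutant used as a control | Hv1-positive cell in the negative group |

Because leak pulls the reversal of tiny tails toward zero, conventional scoring would probably contaminate your negative group and blur expression differences.

Unlike the geneticist, you can keep your instrument and change the measurement.

- Replace repeated long steps, which seem poorly tolerated, with two-second ramps from −60 to +150 mV.
- Subtract each sweep's linear leak, fitted from −60 to −30 mV, and read near +145 mV.
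- Instead of measuring reversal, acidify the bath. Current should shrink reversibly as threshold rises about 40 mV per pH unit.
- Apply 200 µM ClGBI last, looking for roughly 75% inhibition.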